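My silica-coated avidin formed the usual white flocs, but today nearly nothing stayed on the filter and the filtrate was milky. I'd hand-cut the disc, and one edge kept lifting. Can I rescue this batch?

Yes, very probably, provided you kept the filtrate. The flocs formed normally, so the milkiness is most likely your product escaping under the lifted edge.

1. Pool the filtrate with rinses from the flask, funnel and old disc. Recover it today if possible, as the silica keeps growing in the reaction liquid, and refrigerate it meanwhile.
2. Fit a disc of your usual grade, preferably pre-cut, that lies flat and covers every hole without riding up the wall.
3. Wet it and apply vacuum to seat it, then check the seal with water.
4. Pour slowly onto the centre, collecting in a clean flask. Pass any cloudy first runnings through again, since the growing cake catches finer particles.
5. Wash and dry as usual.

If it still runs milky through a well-seated disc, the flocs have probably broken into fines. Centrifuge at about 5,000 g for 10 to 15 minutes, going harder or longer if the supernatant stays cloudy. Wash the pellet twice with water and spread it thinly to dry. For a small volume, I'd go straight to the centrifuge, as less is lost.

The extra filtration shouldn't harm the avidin, but if it stood overnight, release a little and compare its biotin binding with a good batch before pooling them.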